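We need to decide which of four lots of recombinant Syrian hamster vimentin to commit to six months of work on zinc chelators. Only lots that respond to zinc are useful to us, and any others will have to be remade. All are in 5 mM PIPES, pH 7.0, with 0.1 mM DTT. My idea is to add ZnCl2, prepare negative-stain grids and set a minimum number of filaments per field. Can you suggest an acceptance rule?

A filament count would have you discarding good protein. In your buffer, zinc makes this vimentin associate reversibly and produces long, thick fibres on glass, but fixed grids show only a little irregular material. Build the rule around unwashed slides, with sedimentation as support.

1. For each lot, place 5 µL of 10 µM protein on a glass slide and mix in 5 µL of 5 mM ZnCl2 with the pipette tip. Add a coverslip and wait 15 minutes at room temperature.
2. Examine that same preparation by differential interference contrast, with no transfer or rinse. This is the main test, and a responsive lot will show long, thick fibres.
3. Give another aliquot 500 µM ZnCl2 for 1 hour, keeping an untreated aliquot beside it. Centrifuge both at 100,000 g for 30 minutes at 4 °C, then run equivalent portions of pellet and supernatant on a gel. Expect zinc to move protein into the pellet. That shift demonstrates association, without distinguishing filaments from aggregates.
4. To document protein in the fibres, react 17 µM vimentin with a tenfold molar excess of FITC for 15 minutes. Desalt it, combine it 1:4 with unlabelled vimentin, and repeat the slide assembly under fluorescence.
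5. For a baseline for the chelator work, add 1 mM Zinquin acid before covering a slide (excitation 351/364 nm, emission 450–520 nm). It stains free as well as bound zinc. On a second slide, let fibres form and add 2 mM TPEN ahead of the Zinquin. TPEN disorganizes the fibres and weakens the signal.

If you also want a record of conventional filament formation, EM of an NaCl-assembled aliquot does that well. For the chelator project, accept every lot that forms fibres on the unwashed slide and shifts into the pellet with zinc, however bare its zinc grids look.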